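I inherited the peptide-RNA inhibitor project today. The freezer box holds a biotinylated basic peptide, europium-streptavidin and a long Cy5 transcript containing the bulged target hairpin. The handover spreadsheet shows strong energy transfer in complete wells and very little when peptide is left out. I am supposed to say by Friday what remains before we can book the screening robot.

I need evidence that this signal can be displaced. Streptavidin and long RNA can both add nonspecific brightness that hides inhibitors, although that knowledge rests on Tat-TAR alone. I will check that deleting the bulge or replacing the binding arginines drops the 665/615 nm ratio toward background, and that unlabeled wild-type partners compete while mutants do not. If those checks fail, I will retest with FLAG-peptide, europium anti-FLAG and a short Cy5 hairpin. The robot gets whichever version passes, even if it is much dimmer.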